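A radiologist estimating liver iron by MRI would naturally assume that dividing liver signal by muscle signal improves the measurement, since it cancels scanner scaling. Yet on one stable scanner, with rapidly repeated pulses, it can worsen precision, possibly because muscle then gives a weak, variable signal.

Now take splicing arrays, where you subtract a gene's change in expression from the change in each of its segments, or exons. If the algorithm for genes reports larger changes than the algorithm for exons, you subtract too much, and exons in rising genes falsely look skipped. In both cases, whatever the reference does ends up in your answer.

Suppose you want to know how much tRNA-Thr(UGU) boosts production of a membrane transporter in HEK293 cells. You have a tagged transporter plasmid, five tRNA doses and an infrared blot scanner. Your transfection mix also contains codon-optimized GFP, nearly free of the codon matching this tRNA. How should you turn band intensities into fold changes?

You need a reference, and the handiest candidate depends on the machinery you're altering, so it may bring a response of its own. GFP would be your muscle, or your gene estimate. Muscle adds scatter, which replication can reduce. GFP, like the gene estimate, would overcorrect systematically: if it triples, your sixfold boost reads as twofold however often you repeat it.

You couldn't tell this from decoding rules, but tRNA-Thr(UGU) really does increase optimized GFP in these cells. It may read more threonine codons than we conventionally assign it. So divide the transporter by total protein, then by the same quantity at zero dose. Do likewise for GFP, and plot it as another result. Average independent transfections, and if you suspect that delivery varies with dose, measure plasmid uptake directly.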